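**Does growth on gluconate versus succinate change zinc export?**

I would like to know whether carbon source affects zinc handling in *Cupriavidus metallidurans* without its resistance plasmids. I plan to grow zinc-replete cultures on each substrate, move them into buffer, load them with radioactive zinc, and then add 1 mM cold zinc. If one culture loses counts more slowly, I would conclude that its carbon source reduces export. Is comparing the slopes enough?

**Best answer**

The slope in this assay depends on the cold zinc dose as well as on the cells. When your strain is zinc-replete and in buffer, 1 mM yields about 40% slower initial net efflux of label than 0.1 mM, probably owing to overload. You would be comparing carbon sources under a chase that itself holds back label loss, and slower loss does not necessarily mean less total export.

Use 0.1 mM for both cultures. Give each a 20-minute pulse of 1 µM radioactive zinc, sample for starting counts, and then sample through a 20-minute chase. Divide by the starting counts and compare initial slopes across independent cultures.

The lower dose still adds zinc and isn't expected to shut off tracer uptake, so these slopes are net rates. Should you move to another species, divide one loaded batch between your usual chase and a tenfold weaker one still well in excess of tracer, and try the weaker first if the stronger consistently retains more label.

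For now, frame your conclusion as whether carbon source changes net zinc efflux at 0.1 mM.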